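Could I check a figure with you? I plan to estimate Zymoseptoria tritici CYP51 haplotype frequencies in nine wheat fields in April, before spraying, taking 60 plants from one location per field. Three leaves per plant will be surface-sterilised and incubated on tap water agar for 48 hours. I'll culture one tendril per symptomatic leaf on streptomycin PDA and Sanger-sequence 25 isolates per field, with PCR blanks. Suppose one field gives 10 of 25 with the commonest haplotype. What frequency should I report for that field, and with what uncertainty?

I start with how the fungus reaches those leaves, because one location could be an unrepresentative patch. Wheat crops are mostly seeded with Z. tritici by numerous windborne, sexually produced ascospores, and rain splash then spreads clones only a short way. A small area therefore usually holds most of a field's diversity, especially before spraying. To matter, clustering would have to shift the local frequency by something approaching the sampling error, roughly 18 percentage points. That seems unlikely across 60 plants, although leaves on one plant could share a clone.

Next I follow the isolates through the laboratory. Only sporulating infections are recovered, but I see no reason for that to favour one CYP51 haplotype strongly. Streptomycin exerts no azole selection, and a single tendril normally gives one haploid genotype, so sequencing should give one haplotype per isolate.

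I would report 40% (10 of 25), with a 95% Wilson confidence interval of about 23–59%, as the field's pre-spray estimate. I would draw the 25 isolates from different plants where possible and state that one location was sampled. The small number sequenced is the main uncertainty.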